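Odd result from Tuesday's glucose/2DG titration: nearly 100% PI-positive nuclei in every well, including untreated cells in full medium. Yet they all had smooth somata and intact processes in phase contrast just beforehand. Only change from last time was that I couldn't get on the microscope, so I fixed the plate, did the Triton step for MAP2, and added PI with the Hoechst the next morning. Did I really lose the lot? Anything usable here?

You almost certainly didn't lose them. PI only reports death when it's added to living cells, because it depends on intact membranes keeping it out. Fixation and Triton let it into every cell, so it simply stained all the nuclei. That fits the healthy phase images and the positive untreated wells. The PI data can't be recovered, but the plate is still useful.

Use Hoechst and MAP2 to score survival instead. Count MAP2-positive neurons with normal, uncondensed nuclei per field, and express that relative to untreated wells. Take five to ten fields at preset positions in each well, with the same settings, and score them blind. Absolute counts are better than percentages here, because dead cells can wash off and lose MAP2. Small, bright or fragmented nuclei give you a second measure, and dendritic beading can reveal milder injury. Since everything looked healthy beforehand, you may well find little toxicity across this titration.

Check which fluorophore you're using for MAP2. PI is bright and broad, so it will contaminate a 555, 568 or 594 channel and can bleed into far red. A 488 secondary should be fine with a bandpass filter, and is the one to choose if you haven't added it yet. PI can also dim Hoechst, so use the PI channel for nuclear shape if that's clearer. If you saved any medium, an LDH assay would give you an independent check.

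Next time, add PI at about 1 to 2 µg/ml with Hoechst to the live cultures for 15 to 30 minutes, and image before fixing. Include a deliberately killed well as a positive control. If the microscope might be busy, use a fixable amine-reactive dead cell dye in protein-free buffer, then wash and fix, and it will survive the Triton step. Adding PI before fixation isn't a dependable substitute, because it can redistribute afterwards. Report this plate as neuronal survival by morphology, and keep it separate from your earlier PI percentages.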